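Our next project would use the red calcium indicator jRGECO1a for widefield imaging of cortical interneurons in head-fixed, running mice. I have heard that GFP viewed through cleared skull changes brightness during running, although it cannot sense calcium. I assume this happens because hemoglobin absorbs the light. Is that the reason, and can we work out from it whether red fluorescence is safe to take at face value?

GFP under cleared skull does brighten quickly at running onset and then dim slowly. Absorption by blood is the likely explanation, though tissue movement or other sources may contribute. Hemoglobin absorbs red light less strongly, but that alone cannot tell you the size of your artifact.

You can derive a test without settling the cause. Ignoring background, write fluorescence as

F(t) = F0 × C(t) × A(t),

where C describes calcium-dependent brightness, A collects every other influence, and both equal one at rest. Small changes then give

ΔF/F ≈ ΔC + ΔA.

One trace cannot separate those terms. A calcium-insensitive fluorophore has ΔC = 0, so it reveals ΔA whatever produces it. Since A can depend on wavelength, your control must be red.

Express a fluorophore such as mCherry in the same interneurons of two or three mice, matching the preparation, optics and running. Process both groups identically, and compare regional onset averages before and after correction. If the corrected control is flat or much smaller, early and late, keep your method. Wherever it rivals jRGECO1a, withhold the calcium claim for that period.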